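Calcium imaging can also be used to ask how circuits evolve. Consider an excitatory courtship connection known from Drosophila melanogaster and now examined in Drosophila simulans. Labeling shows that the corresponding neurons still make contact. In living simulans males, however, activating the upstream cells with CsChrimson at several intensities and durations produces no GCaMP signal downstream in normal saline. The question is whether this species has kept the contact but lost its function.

An apparent evolutionary loss may be a working pathway concealed by inhibition, which stronger stimulation need not overcome. Expose the brain to 150-300 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then image the contacted dendrites during stimulation with both blockers present. Because unconnected cells also become active, demand stimulus-locked signals exceeding those of drug-treated males lacking CsChrimson. Such signals indicate a retained pathway, whereas persistent silence cannot prove loss. The doses come from one connection and may not transfer between species, so try both ends of the range and report untreated results too.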